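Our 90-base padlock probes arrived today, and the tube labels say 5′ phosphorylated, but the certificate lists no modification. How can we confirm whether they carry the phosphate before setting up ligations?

Ask the supplier for the mass spectrum for that lot, and check your order confirmation to see whether phosphorylation was requested. A 5′ phosphate adds about 80 Da, which electrospray can resolve on a 90-mer. Compare the measured mass with one you calculate for the unmodified sequence. The certificate's molecular weight is also a useful clue, although a calculated value only shows what they intended to make.

If there's no spectrum, a small test ligation will settle it in an afternoon. Treat one aliquot with T4 polynucleotide kinase for 30 minutes at 37 °C in T4 DNA ligase buffer, which supplies the ATP, and leave another untreated. Anneal each at about 200 nM to a twofold excess of short synthetic target, then add T4 ligase for 30 minutes at room temperature. Run both beside a no-ligase control on a 10% denaturing urea gel and stain with SYBR Gold. Circles run more slowly than the linear probe and survive exonucleases I and III.

Similar circle yields mean the phosphate is there, whereas circles only after kinase treatment mean it is missing. If neither ligates, check the ligase, the buffer and the match between target and probe arms.

If you just need to get going, phosphorylate a working stock anyway, since this does no harm to probes that already carry a phosphate. Use 10 units of kinase for up to 300 pmol in 50 µL of fresh ligase buffer, then inactivate for 20 minutes at 65 °C. It can go into your ligations without cleanup.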